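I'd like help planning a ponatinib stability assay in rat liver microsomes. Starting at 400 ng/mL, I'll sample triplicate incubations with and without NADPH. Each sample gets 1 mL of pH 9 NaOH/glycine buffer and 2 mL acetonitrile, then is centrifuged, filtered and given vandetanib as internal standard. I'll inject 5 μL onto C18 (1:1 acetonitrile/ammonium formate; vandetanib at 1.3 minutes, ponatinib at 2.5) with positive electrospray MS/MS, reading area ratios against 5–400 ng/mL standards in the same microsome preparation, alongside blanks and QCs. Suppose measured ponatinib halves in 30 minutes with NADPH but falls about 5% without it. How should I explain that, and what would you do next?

That result would indicate NADPH-dependent metabolism of ponatinib, most likely by cytochrome P450, with a half-life of about 30 minutes. The 5% loss without NADPH is within ordinary assay variation, so chemical breakdown and cofactor-independent metabolism contribute little.

With such a simple cleanup, you might wonder whether leftover microsomal material is suppressing ionization. To mimic this result, though, suppression would have to grow to roughly twofold during incubation, only with NADPH, and affect ponatinib more than vandetanib. Your standards and both arms contain the same microsomes, so their effect on the signal is shared. NADPH and its products are very polar and should elute near the solvent front, well before ponatinib. The fall is therefore best read as real drug loss.

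Next, I would run a full time course at 0, 5, 10, 20, 30, 45 and 60 minutes and plot the natural log of percent remaining against time. Your starting concentration is about 0.75 μM, a conventional level for seeking first-order depletion, and the roughly 100 ng/mL expected at an hour is well within your calibration range. Fit the linear portion, since microsomes can lose activity later on.

A 30-minute half-life gives a rate constant of 0.023 per minute, or about 0.021 after subtracting the control loss. Divide this by the protein concentration to obtain apparent intrinsic clearance. At 0.5 mg/mL, for example, that would be roughly 43 μL/min/mg.

To identify the route, repeat with the broad P450 inhibitor 1-aminobenzotriazole, preincubated with NADPH, and with ketoconazole to probe CYP3A. Look for N-desmethyl ponatinib at m/z 519 and oxygenated products at m/z 549 rising as the parent falls. If you want to predict rat hepatic clearance, measure microsomal and plasma binding before scaling up.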